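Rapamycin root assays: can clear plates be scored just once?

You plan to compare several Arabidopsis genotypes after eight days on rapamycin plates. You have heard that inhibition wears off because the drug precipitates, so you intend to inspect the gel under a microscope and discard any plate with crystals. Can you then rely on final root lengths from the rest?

Most people would look for crystals first, but a clear gel does not show that roots are still inhibited. In wild type on vertical Phytagel, inhibition by 10 µM rapamycin is gone after one or two days, leaving almost no effect on the total. Precipitation is the probable cause, but breakdown or adaptation by the seedlings could also be responsible, and your inspection would catch neither. Measuring growth each day reveals fading whatever its cause.

1. Keep DMSO at 0.1% in both drug and control plates.
2. Mark the root tips on the plate backs at transfer and daily, then scan and measure between marks.
3. For each genotype, divide each day's growth on drug by that day's growth on solvent.

Where ratios hold steady, or fall and stay down, use total growth. Where they dip and climb back towards 1, report the time course and check that the dip is large and repeatable enough to distinguish genotypes. If it is, try comparing early responses over the same first day or two for all of them.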